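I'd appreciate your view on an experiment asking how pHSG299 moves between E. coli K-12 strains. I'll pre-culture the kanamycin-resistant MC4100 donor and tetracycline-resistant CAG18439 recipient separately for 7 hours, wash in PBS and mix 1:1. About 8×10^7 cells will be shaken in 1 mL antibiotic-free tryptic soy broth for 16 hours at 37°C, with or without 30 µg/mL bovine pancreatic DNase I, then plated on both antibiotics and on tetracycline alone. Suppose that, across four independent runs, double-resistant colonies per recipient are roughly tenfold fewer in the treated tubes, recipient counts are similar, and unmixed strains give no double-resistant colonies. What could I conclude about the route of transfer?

You could conclude that most of the transfer, roughly 90%, goes through DNA exposed outside the cells, which points to transformation by plasmid released from the donor. DNase I doesn't enter cells, and DNA passing through a conjugation junction or packaged in phage or vesicles would be protected.

I might have wondered whether the enzyme stays active for 16 hours in dense broth, but that would matter if you'd seen no effect. Inactive enzyme wouldn't give a tenfold drop across four runs, and partial digestion would only make you underestimate the contribution of free DNA. The remaining tenth could therefore just be plasmid that escaped digestion, and needn't imply a second route.

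The other observations fit. Similar recipient counts mean the drop isn't from killing recipients, and the blank unmixed controls argue against spontaneous resistance. Also, pHSG299 is a nonconjugative cloning vector, so I wouldn't expect it to move by mating. Your recipients are mainly acquiring it by taking up extracellular DNA in the mixed culture.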